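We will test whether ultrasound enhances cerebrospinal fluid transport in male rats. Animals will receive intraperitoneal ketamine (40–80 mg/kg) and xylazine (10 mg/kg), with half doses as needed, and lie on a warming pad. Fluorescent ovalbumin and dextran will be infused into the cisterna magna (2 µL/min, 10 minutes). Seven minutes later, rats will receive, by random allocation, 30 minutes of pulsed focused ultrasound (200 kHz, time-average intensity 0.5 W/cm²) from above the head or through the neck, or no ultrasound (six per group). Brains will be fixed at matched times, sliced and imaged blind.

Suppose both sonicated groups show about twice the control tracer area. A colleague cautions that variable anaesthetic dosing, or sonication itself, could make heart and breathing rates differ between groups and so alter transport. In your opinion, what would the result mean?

Arterial pulsation and breathing help move cerebrospinal fluid, and anaesthetic depth affects tracer influx, so the colleague's mechanism is reasonable. The question is whether it could produce a doubling in both sonicated groups.

For dosing to do so, the controls would have to be maintained in a substantially different anaesthetic state from both other groups. The ketamine range is wide, but all animals receive the same drug combination, the same initial xylazine dose, the same rule for supplements and the same warming. With random allocation, the remaining variation should mainly add scatter. Chance imbalance is possible with six rats per group, especially with a shared control, but a twofold change is more in keeping with a different anaesthetic regimen or arousal state than with ordinary adjustments within one regimen.

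Sonication could itself alter heart or breathing rate, particularly through the neck, where the beam may pass near the vagus nerves and carotid receptors. However, sonication from above exposes those structures quite differently and gives the same result. At this frequency and time-average intensity, soft tissue warming is roughly a few tenths of a degree, so a large, sustained systemic response is also unlikely. Modest rate changes would be a poor explanation for doubled tracer area. Moreover, any change caused by sonication would be part of how ultrasound acts, and would leave the causal comparison intact.

The result would therefore mean that pulsed ultrasound enhances cerebrospinal fluid tracer transport in these anaesthetised rats, and that both approaches work. A local mechanical effect, such as acoustic streaming along fluid spaces, is the likeliest explanation, although tracer area does not establish the mechanism or measure waste clearance. Recording total anaesthetic dose and heart and breathing rates would answer the colleague directly, but the concern is not sufficient reason to withhold the conclusion.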